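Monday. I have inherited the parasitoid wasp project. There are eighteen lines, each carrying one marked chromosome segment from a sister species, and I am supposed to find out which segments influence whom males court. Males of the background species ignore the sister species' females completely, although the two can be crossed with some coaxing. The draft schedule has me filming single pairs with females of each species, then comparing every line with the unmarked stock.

That schedule could give me only zeros with sister-species females. If several cues each trigger rejection, a segment altering one response stays invisible. I need a target that is disfavored but sometimes courted, so I'll pilot F1 females and check that they carry the donor cue. Then I'll split each line between F1 and background-species females and calculate the fraction courting F1 minus the fraction courting background females. Positive differences that stand out from the other lines are my candidates. The unmarked stock would be a misleading reference if carriers simply court less.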